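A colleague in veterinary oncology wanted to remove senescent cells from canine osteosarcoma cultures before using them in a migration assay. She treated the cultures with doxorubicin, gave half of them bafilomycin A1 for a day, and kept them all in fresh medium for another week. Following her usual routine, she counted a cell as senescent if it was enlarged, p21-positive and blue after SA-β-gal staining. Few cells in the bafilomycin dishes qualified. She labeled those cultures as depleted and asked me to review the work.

The label is premature. Her three-marker score fails whenever any one marker fails, and bafilomycin can nearly abolish SA-β-gal staining a week after washout, probably through lasting lysosomal disruption. The cells she meant to remove may still be there.

I recommended dropping blue staining from the definition. She should label parallel wells with EdU for 24 hours and count enlarged, p21-positive, EdU-negative cells, setting size and p21 cutoffs at the untreated 95th percentile.

She should also measure DNA content with propidium iodide and RNase, locating 2C from untreated cells. Cells above 4C divided by all intact single cells gives the polyploid fraction, and multiplying by the dish count gives their number. Both matter, because delayed diploid regrowth can inflate the fraction. If polyploidy is scarce, imaging should decide. Secreted IL-8 and VEGF per cell, a death assay and regrowth monitoring would support the interpretation.

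The evidence comes mainly from one colon cancer line, so these scores need validating in dog cells. Broad agreement with SA-β-gal after doxorubicin alone, with only the stain collapsing after bafilomycin, would point to interference.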